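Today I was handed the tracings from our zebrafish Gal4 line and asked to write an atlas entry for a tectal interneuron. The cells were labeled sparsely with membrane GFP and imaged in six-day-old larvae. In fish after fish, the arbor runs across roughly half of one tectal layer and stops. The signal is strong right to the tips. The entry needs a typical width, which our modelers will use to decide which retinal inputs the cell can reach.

I could average the widths, but every fish carries the same driver, which might stunt the cells it labels. More fish would repeat that error, and bright tips cannot show normal growth. I'll first compare known cell types in this line with the same types in other lines. If several are shorter only here, the line is implicated. Then I'll find my interneuron with an unrelated driver and the same reporter, recognizing it by soma and other processes. Until that confirms the width, I'll mark it as possibly underestimated and request models with both half and full coverage.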